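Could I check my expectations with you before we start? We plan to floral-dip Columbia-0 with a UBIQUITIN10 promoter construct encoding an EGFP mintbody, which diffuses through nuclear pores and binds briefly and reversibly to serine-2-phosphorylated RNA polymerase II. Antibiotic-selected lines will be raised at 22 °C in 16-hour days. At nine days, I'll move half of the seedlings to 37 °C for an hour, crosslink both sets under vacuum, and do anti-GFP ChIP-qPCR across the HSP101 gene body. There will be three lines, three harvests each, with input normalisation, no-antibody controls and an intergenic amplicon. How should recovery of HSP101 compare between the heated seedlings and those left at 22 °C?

The natural expectation is much higher HSP101 recovery from the heated seedlings. The gene is barely transcribed at 22 °C and strongly induced at 37 °C, so it should be loaded with elongating, serine-2-phosphorylated polymerase at harvest. Crosslinking traps the briefly bound mintbody there, letting anti-GFP pull down that DNA.

What could undo this is the probe itself. It is present throughout the plant's life and binds a mark that RNA-processing factors also use, so it might impair transcription and growth. To erase your comparison, though, it would have to nearly abolish one of the plant's strongest inducible responses. Each polymerase tail carries dozens of heptad repeats, and a probe that keeps letting go leaves native factors ample access. Lines that grow and set seed are evidently transcribing adequately, and any mild burden is shared by the heated and unheated halves of each line. It is too small an effect to threaten this contrast.

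Your expectation therefore holds. Percent input across HSP101 should be clearly higher after heating in all three lines, probably by severalfold or more as a rough estimate, and strongest in the middle to 3′ part of the gene. The 22 °C samples should lie near the intergenic background, with no-antibody controls low in both sets. Fold enrichment may vary with each line's probe expression, but the direction should be the same.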